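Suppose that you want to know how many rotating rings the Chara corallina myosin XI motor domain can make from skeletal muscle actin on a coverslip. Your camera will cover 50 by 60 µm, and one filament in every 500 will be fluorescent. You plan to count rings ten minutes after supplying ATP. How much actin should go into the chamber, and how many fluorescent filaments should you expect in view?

The usual approach is to load generously because rings are made of actin, but this wrongly treats material as the only limit. Filaments must be numerous enough to interact, yet high densities favour streams. Stable rings take about ten minutes at 15 filaments/µm², fewer arrive after twenty at around 45, and only scattered ones after thirty at around 75. Dense actin probably stabilises streams aligned by perfusion, though crowding alone might suffice. The calculation needs neither explanation.

A ten-minute count therefore calls for a density D near 15 filaments/µm². An area A contains D × A filaments. The assumed step is that labelled and unlabelled filaments bind equally well, so that the labelled fraction f also holds on the surface. The visible count is then N = D × A × f, giving D = N/(A × f).

Your target is 15 × 3,000 × 0.002, or 90 fluorescent filaments. Load 2.4 µM actin, bind, wash, and check for roughly that number before adding ATP. Score at ten minutes, and reduce the loading if streams persist.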